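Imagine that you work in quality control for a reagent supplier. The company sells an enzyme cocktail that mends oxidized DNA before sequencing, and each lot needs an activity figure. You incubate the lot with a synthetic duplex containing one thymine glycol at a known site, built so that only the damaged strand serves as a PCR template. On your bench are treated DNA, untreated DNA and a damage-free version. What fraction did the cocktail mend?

Your most useful decision is where the primer stops. If it stops well before the lesion, Taq will occasionally struggle through, and every such copy amplifies normally afterward. Even a dead lot would seem slightly active.

So slide the primer forward until an A sits opposite the thymine glycol, and then add exactly one more matching base. Haven't we just carried the enzyme over the obstacle? Surprisingly, we have made its job harder. Unmended DNA now arrives roughly five or six cycles late, perhaps because the final pair is distorted. You must use non-proofreading Taq, though. Choose a proofreading polymerase and only about a cycle remains.

We don't know that this position wins in every sequence. Compare ends from one base before the lesion to two beyond it, using your pure templates.

Now for the number. Normalize each Ct to an undamaged stretch of the same molecule, then to the damage-free DNA. That is ΔΔCt, and efficient doubling gives f = 2^(−ΔΔCt). Call the untreated tube's value b. Your lot mended the fraction (f − b)/(1 − b).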